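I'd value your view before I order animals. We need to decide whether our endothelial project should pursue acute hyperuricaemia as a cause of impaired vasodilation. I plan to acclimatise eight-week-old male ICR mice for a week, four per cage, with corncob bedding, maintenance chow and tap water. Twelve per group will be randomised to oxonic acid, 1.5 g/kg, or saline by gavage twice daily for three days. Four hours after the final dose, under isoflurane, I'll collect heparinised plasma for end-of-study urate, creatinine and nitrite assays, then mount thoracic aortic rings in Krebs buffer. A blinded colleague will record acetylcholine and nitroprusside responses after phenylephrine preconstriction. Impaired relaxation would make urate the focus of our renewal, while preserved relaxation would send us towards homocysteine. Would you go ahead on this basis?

Oxonate is a sensible way to inhibit mouse uricase, but your renewal would rest on treating oxonate versus saline as high versus normal urate. Gavage stress, isoflurane and corncob bedding are shared between groups, so I would not change them. Nitroprusside will also help separate an endothelial defect from reduced smooth muscle responsiveness.

The dose itself is not shared. If you use the usual potassium salt, each gavage delivers roughly 8 mmol/kg of potassium, a substantial bolus, while controls receive sodium. The free acid would bring an acid load instead. Direct potassium effects should largely wash out in Krebs buffer, but the consequences of three days of gut irritation, reduced intake or renal stress might persist. Creatinine would catch only marked kidney injury. Impaired relaxation could therefore reflect the treatment without being caused by urate.

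Preserved relaxation could mislead you too. Mice clear urate quickly and oxonate inhibition is transient, so twice-daily dosing may produce only brief, modest peaks. One sample at four hours cannot establish sustained exposure, and it arrives after the animals are spent. The rings then equilibrate in urate-free buffer, where a rapidly reversible effect could disappear. You are really testing for endothelial impairment that outlasts the exposure.

I would hold the full order and make two changes. First, run a small pilot measuring urate near the expected peak, at four hours and just before the next dose, in promptly chilled and separated plasma, and proceed only if the elevation is convincing. Second, add an oxonate plus allopurinol group, which keeps the same oxonate and salt burden while lowering urate. Persistent impairment would argue against urate, whereas rescue would support it, with the reservation that allopurinol also reduces oxidant production by xanthine oxidase. Preserved relaxation despite confirmed exposure would count only against lasting aortic impairment, without being evidence for homocysteine. I am fairly confident that the two-group design risks misdirecting the renewal, although I cannot predict in which direction.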